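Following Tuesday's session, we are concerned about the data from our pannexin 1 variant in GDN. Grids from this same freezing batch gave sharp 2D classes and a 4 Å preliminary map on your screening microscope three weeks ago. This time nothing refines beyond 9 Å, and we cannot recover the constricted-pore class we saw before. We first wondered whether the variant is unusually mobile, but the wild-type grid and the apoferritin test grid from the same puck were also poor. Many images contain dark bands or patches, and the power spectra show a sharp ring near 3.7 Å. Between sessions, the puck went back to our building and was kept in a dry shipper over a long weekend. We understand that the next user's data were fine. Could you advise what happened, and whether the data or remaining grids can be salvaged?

The puck almost certainly warmed up between sessions, allowing the vitreous ice to crystallize. The sharp 3.7 Å ring and dark bands are characteristic, and the poor apoferritin rules out variant mobility as the explanation. The likeliest cause is an undercharged or failing dry shipper, followed by a slow transfer, since even brief warming above roughly −135 °C can be enough.

Recooling will not reverse the damage. Grids stored elsewhere may be fine, so screen those first. Others from this puck merit a ten-minute check, but probably need replacing.

For the data, rank micrographs by ice-ring intensity and process any clean subset, trying apoferritin first. If that also stalls, stop, because filtering out the ring will not restore the particles. The missing constricted class is no evidence against your earlier result.

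We recommend freezing fresh grids under the same conditions and screening them shortly before collection. Check the shipper's temperature log if it has one, then charge it fully, pour off the excess and weigh it daily against the specified nitrogen loss. Rapid loss means it needs replacing, while normal loss points to charging or handling. Next time, charge it over 24 hours, precool all tools, and move the puck into liquid nitrogen on arrival. Ideally, leave half the batch in facility storage.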